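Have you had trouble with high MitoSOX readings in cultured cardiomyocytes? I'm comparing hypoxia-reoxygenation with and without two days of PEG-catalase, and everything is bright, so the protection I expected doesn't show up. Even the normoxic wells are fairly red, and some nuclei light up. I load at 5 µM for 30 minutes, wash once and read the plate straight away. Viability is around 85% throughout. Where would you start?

I'd start by lowering the MitoSOX concentration. Red nuclei in normoxic wells suggest overloading: 5 µM can disturb mitochondria, and oxidised dye then binds nuclear DNA, masking real differences.

Try 0.5, 1 and 2 µM for 10 to 15 minutes at 37°C, then wash three times in warm, phenol red-free buffer. Include unstained cells, cell-free dye and a positive control of about 10 µM antimycin A. Choose the lowest dose giving mitochondrial staining, dark nuclei and a clear antimycin response.

If it stays bright, check these in order:

- Dead cells have intensely stained nuclei, and 15% could dominate a plate reading. Image with a far-red dead-cell stain and exclude them.
- The dye may have oxidised, which bright cell-free wells would suggest. Use a fresh aliquot and protect it from light.
- Bright unstained wells indicate autofluorescence or excessive gain. Set gain on the antimycin wells and subtract background.

Even with clean staining, PEG-catalase may not lower the signal, because it removes peroxide while MitoSOX mainly reports superoxide. Test protection by LDH release, and peroxide with Amplex Red or mitochondrial HyPer7.

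Load so that you can read within the first 15 minutes or so of reoxygenation, when the burst is likeliest, and run TMRM in parallel wells because uptake depends on membrane potential. If hypoxia-reoxygenation still matches normoxia, lengthen the hypoxia before testing protection.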